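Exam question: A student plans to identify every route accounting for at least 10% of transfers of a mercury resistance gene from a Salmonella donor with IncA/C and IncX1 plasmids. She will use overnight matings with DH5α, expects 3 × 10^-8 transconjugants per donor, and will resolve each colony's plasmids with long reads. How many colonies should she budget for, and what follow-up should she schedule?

Model answer: One might fear confusing fused plasmids with two that merely share a cell, but long reads can distinguish them.

The harder issue is that a sample size applies only to the population sampled. When selection captures very infrequent events, including rearrangements, the capturing host may help to define that population.

For 95% detection of a 10% class, ln(0.05)/ln(0.9) rounds up to 29 independent colonies. However, that means 10% in DH5α. A route that is scarce there but dominant elsewhere could be wrongly declared unimportant.

Recipient strains, including recA⁻ ones, can differ in the products they yield. As the mechanism is unknown and support from other laboratories is inconsistent, she should test for this directly. She should budget for 87 colonies, with 29 each from counterselectable DH5α, HB101 and a non-K-12 laboratory strain. These should be spread over parallel matings from about four independent donor cultures and analysed by recipient, with another strain added if they disagree.

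She should then reserve time to transform each product into a common plasmid-free host and re-mate it into both a common recipient and its original one. Greatly increased transfer would suggest that the first round was limited by rearrangement rather than by conjugation.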